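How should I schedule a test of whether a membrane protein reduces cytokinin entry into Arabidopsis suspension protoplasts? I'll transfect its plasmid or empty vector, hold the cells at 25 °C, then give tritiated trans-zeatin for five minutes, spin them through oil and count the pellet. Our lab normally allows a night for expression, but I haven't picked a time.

A wait between transfection and stimulus can be costly if the thing being measured builds up meanwhile, because old signal may swamp new. That is probably why live ARR5::luciferase assays in these cells lose most of their induction overnight. They need reading from about six hours, with ARR2 co-expressed to enlarge an otherwise weak response.

For that to happen, though, the cells must have a source of signal during the wait. Yours have none. You count tritium, and there is no tracer in the tube until the five-minute pulse starts. Nor does the count rely on activating a promoter, so ARR2 has nothing to contribute.

Allow your normal night for expression. Run the uptake next morning, and compare counts per viable cell between the protein and vector samples.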